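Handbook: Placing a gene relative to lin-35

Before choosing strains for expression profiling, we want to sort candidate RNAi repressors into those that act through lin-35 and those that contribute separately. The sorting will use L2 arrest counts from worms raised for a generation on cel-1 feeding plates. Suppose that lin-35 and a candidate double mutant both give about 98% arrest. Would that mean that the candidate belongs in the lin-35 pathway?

1. Leave the gene unassigned, because a saturated assay cannot show enhancement.
2. Retest with OD600-matched cel-1 and vector at 2:1, feeding adult mothers for 24 hours at 20°C before a 4-hour lay. Keep every part, since timing may matter as much as dilution.
3. Accept about 5% arrest in lin-35, because its doubles with hpl-2 or lin-61 still reach roughly half.
4. Before adjusting, compare 100%, 67%, 25% and vector on one schedule, which shows whether fine or wide steps are needed.
5. Sort from the retest, calling enhancement when the double clearly exceeds both singles.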